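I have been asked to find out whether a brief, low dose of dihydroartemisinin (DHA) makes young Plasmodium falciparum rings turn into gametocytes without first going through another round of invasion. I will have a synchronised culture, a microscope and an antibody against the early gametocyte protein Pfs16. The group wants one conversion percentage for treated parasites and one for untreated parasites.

Most people would stain for Pfs16 and call the positive fraction the conversion rate. But after a subcurative DHA pulse, that fraction rises within the cycle while Giemsa and reporter counts of gametocytes stay about level. This is known for NF54-10.3-Tom pulsed 1–6 hours after invasion, and I would need to check before trusting the stain in another line.

So I will count gametocytes. On day 0, I will give half the rings 5 nM DHA for three hours and wash it out. On day 1, before schizonts rupture, I will measure total parasitaemia in both halves and start 50 mM N-acetylglucosamine, keeping it on to stop asexual multiplication. On day 4, I will count gametocytes per red cell on Giemsa smears.

Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. I will show gametocytaemia too, because a smaller denominator raises the rate.

DHA can kill immature gametocytes, so smears may miss some converts. Even so, the day-4 figure will be my answer, and I will describe any rise confined to Pfs16 as increased marker positivity with conversion unconfirmed.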